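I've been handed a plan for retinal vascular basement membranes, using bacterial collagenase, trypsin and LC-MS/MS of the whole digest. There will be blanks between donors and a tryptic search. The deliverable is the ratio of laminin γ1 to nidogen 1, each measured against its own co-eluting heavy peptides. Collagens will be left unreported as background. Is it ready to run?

Carryover is the obvious concern, but the blanks provide for that.

What catches my eye is that a component is being dismissed after a step that degrades it. Durable parts of abundant things often keep signalling. In these digests, collagen IV stays a leading component, at roughly 13–21% of matrix peak area with α1 about twice α2, probably because its NC1 end domains resist collagenase. Omitting it from a matrix total would inflate every other share.

But I'm not calculating shares. Collagen appears in neither my numerator nor my denominator, and any suppression of ionization affects each peptide and its heavy partner alike. It may well be prominent without changing my answer. I'll run the plan as written, quantify the two proteins against their standards, and report their ratio.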